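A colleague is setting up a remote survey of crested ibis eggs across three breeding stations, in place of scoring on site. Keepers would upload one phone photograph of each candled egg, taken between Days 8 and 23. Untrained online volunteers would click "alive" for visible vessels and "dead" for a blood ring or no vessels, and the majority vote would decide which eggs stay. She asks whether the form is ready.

The form omits a strong cue, and voting will not restore it. In ibis photographs, a sharp air-cell edge favors life. That edge develops over Days 7–12, so earlier blurring does not establish death, whereas later blurring favors death or infertility. Vessels also regress after about Day 20, so her rule would condemn healthy older eggs.

She should show both ends with the egg's age and reference images, and ask for edge, shadow and vessel scores together. Every "dead" vote should then go back to the station as a request to candle again.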